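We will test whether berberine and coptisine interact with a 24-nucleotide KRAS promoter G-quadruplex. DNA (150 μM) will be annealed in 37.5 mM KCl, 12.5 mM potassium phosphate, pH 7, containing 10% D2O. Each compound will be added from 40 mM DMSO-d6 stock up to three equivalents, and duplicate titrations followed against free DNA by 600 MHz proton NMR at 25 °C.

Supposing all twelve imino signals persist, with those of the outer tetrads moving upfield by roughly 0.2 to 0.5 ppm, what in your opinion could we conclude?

You could conclude that both compounds bind the quadruplex and leave its three-tetrad core intact, most likely by stacking on the outer tetrads.

Twelve imino signals are what three hydrogen-bonded tetrads should give, so their persistence argues against unfolding. Upfield changes of 0.2 to 0.5 ppm concentrated at the outer tetrads fit ring-current shielding by flat aromatic ligands lying over the ends. If both faces respond, that suggests a binding site at each end.

Could the accompanying DMSO be responsible? Three equivalents is 450 μM compound, which from a 40 mM stock brings in about 1.1% DMSO. That is far too little to disrupt a potassium-stabilised quadruplex at 25 °C, and any solvent shifts should be around hundredths of a ppm at most. Being deuterated, it also adds little proton signal. Free DNA is therefore a reasonable reference for changes this large.

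The titrations would support end stacking for both alkaloids, and intermolecular NOEs would be the next step if you want their exact orientations.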